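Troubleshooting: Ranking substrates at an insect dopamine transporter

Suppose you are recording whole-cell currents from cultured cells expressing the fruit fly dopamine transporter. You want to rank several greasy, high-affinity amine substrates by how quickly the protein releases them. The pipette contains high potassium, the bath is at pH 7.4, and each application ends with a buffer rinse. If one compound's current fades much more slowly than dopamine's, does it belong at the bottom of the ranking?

A rinse cannot settle this, because slow release and repeated rebinding both prolong a current. Rebinding produces misleading tails with certain lipophilic amines at the human serotonin transporter in cultured cells. Even there, results vary between labs, so treat it as a risk to test in your fly protein.

Apply the compound and dopamine separately, each at a nearly saturating concentration and at ten times that. End each application in buffer. Then repeat, switching within 100 ms into a saturating concentration of a blocker known to work on the fly transporter. This is the comparison that matters most, since a tail that vanishes in blocker indicates rebinding.

If the higher concentration gives less current, or rinsing causes a rebound, try external pH 5.5 with 10 mM MES replacing HEPES. Keep that bath only if it improves the curve and preserves the dopamine response.

If the tail survives blocker, lower the concentration and pH and verify the blocker's speed before inferring slow release or a slow conformational step. If it vanishes, drop the buffer rate from your ranking.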